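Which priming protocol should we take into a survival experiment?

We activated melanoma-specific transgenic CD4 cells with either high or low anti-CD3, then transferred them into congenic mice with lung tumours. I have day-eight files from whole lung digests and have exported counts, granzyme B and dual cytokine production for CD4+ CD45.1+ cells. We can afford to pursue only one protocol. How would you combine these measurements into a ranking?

Your exports arise by filtering donors for retained CD4, yet after a week in tumour-bearing lung many may lack it. Those omitted tend to kill better and co-produce cytokines less often. Stronger priming may enlarge that subset, so your ranking could penalise the more cytotoxic product. Evidence for that link is limited, so check both arms.

Regate live singlets on CD45.1 first, against a tumour-bearing no-transfer control. Next measure the CD4 split in unstimulated samples. Recompute all three readouts for the entire donor population and rank on those, keeping subset results alongside.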